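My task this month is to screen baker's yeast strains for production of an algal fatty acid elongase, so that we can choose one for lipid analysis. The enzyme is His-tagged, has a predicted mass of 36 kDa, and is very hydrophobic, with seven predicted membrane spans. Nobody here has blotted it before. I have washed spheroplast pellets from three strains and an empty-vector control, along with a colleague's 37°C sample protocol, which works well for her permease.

What would an empty lane mean? I would want it to mean that the strain makes little or no enzyme. With the borrowed protocol alone, it could also mean that I lost the signal in the heating block. Some very hydrophobic proteins fail to show up after just 37°C in sample buffer, most likely because they clump together. A well-behaved permease cannot vouch for my elongase, and neither can a housekeeping band.

So the essential change is to keep part of every sample at room temperature from the outset. Support for this is limited, and I don't know that it extends to elongases, which is why I'll compare directly.

First comes DNase I on the spheroplast pellets, ahead of the SDS, or the unheated extracts will be too stringy to load. Next I add one volume of 2× Laemmli at room temperature, bringing SDS to 2% and β-mercaptoethanol to 5%. Each extract then goes straight into two tubes, one for the rack and one for the 37°C block, for roughly 45 minutes. With the empty-vector strain treated likewise, that makes eight equally loaded lanes, arranged in pairs. If I could afford only four, I would run the unwarmed set. I'll expose long enough to catch faint signals and settle on whichever treatment shows the clearest band missing from the control.

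I shouldn't dismiss something at 27–29 kDa as breakdown, because membrane proteins often migrate fast. Gentle preparation may also preserve dimers. To test a double-sized band, I'll take another aliquot to 80–85°C and see whether that band goes while the monomer stays.

No strain gets discarded on a warmed sample alone, and any repeat starts from a new pellet in case the clumping is permanent. If unwarmed samples are empty too, the next jobs are immunofluorescence, different extraction or transfer conditions, and verifying the plasmid and mRNA.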